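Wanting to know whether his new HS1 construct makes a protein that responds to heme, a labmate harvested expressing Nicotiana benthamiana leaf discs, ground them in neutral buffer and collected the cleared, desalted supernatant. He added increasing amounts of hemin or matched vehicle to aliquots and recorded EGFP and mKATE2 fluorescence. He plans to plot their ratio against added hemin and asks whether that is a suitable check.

A heme sensor reports only the heme that reaches it. This becomes a problem when intact discs are bathed in hemin without surfactant, where even the cytosol may show nothing, probably owing to weak uptake. In living leaves, one therefore raises heme with 5-aminolevulinic acid and lowers it with gabaculine, which works in cytosol, plastids and mitochondria but barely in nuclei. Reports on this are inconsistent, so any later tissue work should compare the three treatments directly.

Here, however, the discs were ground before hemin was added. Sensor and hemin share one solution, with no cuticle or membrane between them, so his titration is the right test.

He should proceed as planned, subtracting blanks containing the same hemin concentrations, dividing EGFP by mKATE2 and normalizing to vehicle. A responsive protein will give a ratio that declines toward a plateau while mKATE2 stays comparatively steady. If the curve is flat, he has good reason to examine the protein, its existing heme load and the hemin stock. The conclusion will apply to the sensor in extract.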